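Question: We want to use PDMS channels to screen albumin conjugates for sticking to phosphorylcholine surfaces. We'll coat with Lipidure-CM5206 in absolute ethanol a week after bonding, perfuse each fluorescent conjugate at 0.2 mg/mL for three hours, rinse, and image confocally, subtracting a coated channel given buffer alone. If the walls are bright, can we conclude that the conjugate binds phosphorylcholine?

Best answer: Autofluorescence is the standard objection, and your buffer blank deals with it. The harder issue is that you identify the surface by what was poured over it, although the solvent hardly swells the base material. A layer formed like that is probably poorly secured, so the properties you measure may belong to whatever lies underneath.

Underneath yours is PDMS, which readily binds albumin. You could reject a good conjugate for sticking to phosphorylcholine when it had really stuck to silicone. Indeed, channels given this MPC polymer in pure ethanol can end up about as bright with labelled albumin as untreated ones.

Switch to 0.5 wt% in 1:9 (v/v) ethanol/chloroform. The resulting blocking persists through ethanol washes and heat sterilisation, probably because swelling anchors the chains. Fill and empty briefly with glass and PTFE in a hood, then dry to constant mass. Run 0.2 mg/mL FITC-BSA in culture medium for three hours through coated and untreated channels, rinse, and image at identical settings. Start screening once the coated walls prove clearly dimmer.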